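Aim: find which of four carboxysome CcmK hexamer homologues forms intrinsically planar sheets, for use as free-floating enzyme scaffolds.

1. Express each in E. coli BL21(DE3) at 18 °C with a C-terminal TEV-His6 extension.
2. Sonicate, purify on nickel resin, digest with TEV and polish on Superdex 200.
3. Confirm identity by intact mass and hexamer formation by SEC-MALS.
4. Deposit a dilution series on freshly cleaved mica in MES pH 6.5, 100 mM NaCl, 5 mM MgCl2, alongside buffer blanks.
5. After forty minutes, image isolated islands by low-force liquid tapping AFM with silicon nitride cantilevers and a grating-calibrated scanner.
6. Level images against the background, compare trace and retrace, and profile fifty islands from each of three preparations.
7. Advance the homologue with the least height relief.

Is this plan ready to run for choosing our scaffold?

The scaffold must stay flat while floating in solution, so the question is whether height relief on mica reports that property. Several preparative concerns can be settled first. A C-terminal tag could disturb packing, but TEV digestion removes most of it, and intact mass confirms cleavage. SEC-MALS establishes that the building blocks are hexamers. Buffer blanks, scanner calibration and comparison of trace with retrace deal reasonably with salt deposits and tracking errors.

The support is harder to dismiss. AFM topography reveals native shape when an object is stiff enough to keep that shape after adsorption. A CcmK sheet is one protein layer, roughly three to four nanometres thick, joined by small edge contacts that can act as hinges. Mica is atomically flat and, in this magnesium-containing buffer, can attract every hexamer. The accumulated adhesion could readily outweigh the cost of straightening those hinges. Islands may also grow directly on the mica from free hexamers, taking their geometry from the surface without ever existing in solution.

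Consequently, a homologue that naturally curls, or does not assemble unsupported at all, could look as flat as a truly planar one. The remaining relief might reflect which face binds, protruding termini or partial second layers. Low imaging force does not help, because flattening precedes contact with the tip. Dilution and isolated islands remove crowding but leave adhesion untouched, and additional preparations would reproduce the same bias.

The plan is therefore not ready for choosing the scaffold, because it carries a high risk of ranking surface behaviour instead of intrinsic curvature. That judgement is fairly confident, although the degree of flattening for each homologue is unknown. One change is needed: base the selection on assemblies formed in the intended working buffer and examined by cryo-electron tomography, measuring curvature only where they lie suspended in sufficiently thick ice, clear of the support film and air-water interfaces. Advance the homologue that forms extended flat sheets under those conditions.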